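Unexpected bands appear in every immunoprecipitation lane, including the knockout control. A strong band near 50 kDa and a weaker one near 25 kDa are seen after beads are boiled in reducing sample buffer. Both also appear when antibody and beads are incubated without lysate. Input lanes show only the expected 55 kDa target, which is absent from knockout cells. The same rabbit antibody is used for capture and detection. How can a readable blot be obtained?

Replace the secondary with a conformation-specific anti-rabbit reagent, such as TrueBlot or VeriBlot. The 50 and 25 kDa bands are the heavy and light chains of the capture antibody, as the lysate-free control confirms, and the heavy chain is masking the 55 kDa target. These reagents preferentially recognise the native detection antibody. Reduce and boil the samples thoroughly, using fresh 50 to 100 mM DTT, because incompletely denatured IgG still gives a signal.

A light-chain-specific anti-rabbit secondary is a good alternative, leaving only the harmless 25 kDa band. Directly conjugating the primary to HRP also works, provided it is free of BSA and other interfering additives. So does a mouse primary with a cross-adsorbed secondary.

If the heavy chain still shows or distorts the target band, keep it out of the eluate. Crosslink the antibody to the beads with about 20 mM DMP or 5 mM BS3, quench, and wash off uncoupled antibody with acidic glycine before use. Elute the target with 0.1 M glycine at pH 2.5 and neutralise immediately with Tris.

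Using only 1 to 2 µg of antibody per IP and running an 8% gel further will also help. Keep the knockout and lysate-free lanes, since success means a 55 kDa band absent from both.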